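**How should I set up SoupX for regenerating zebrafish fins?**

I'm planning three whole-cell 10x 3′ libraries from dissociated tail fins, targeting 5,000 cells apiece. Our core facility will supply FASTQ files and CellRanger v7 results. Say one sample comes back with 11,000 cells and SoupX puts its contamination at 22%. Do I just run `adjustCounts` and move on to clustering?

Every droplet captures some free RNA from the suspension, whether or not it also holds a cell. CellRanger decides which barcodes count as cells, and SoupX estimates how much of their RNA is background. Your 22% therefore depends on a list containing more than twice the cells you expected.

In some whole-cell fly libraries, surplus low-UMI calls inflate that estimate, and SoupX then removes too much. This hasn't been established for fins, but with whole-cell estimates usually at 10% or below, I would test it before subtracting.

1. Draw a histogram of log UMIs for the called barcodes, and inspect any low peak.
2. Rank barcodes by UMI total. Repeat the clustering and estimation on the top 5,000, 6,000 and 7,000, leaving the raw matrix unchanged, and compare with the default result.
3. See whether the barcodes left out express markers of their own. A smaller estimate is not enough reason to delete what might be an RNA-poor cell type.
4. Read the pattern. If every estimate is high, look into true contamination or the genes used for estimation. If a sample is low throughout, leave it uncapped. If the estimate declines and flattens, cap, unless you found distinct markers. In that event, first try estimating from confident cells and applying that fraction to the full set with `setContaminationFraction`.
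5. To cap, rerun `cellranger count` about a fifth above your target, with `--force-cells=6000`.
6. Plot again. You want the low peak reduced but still present, so move up to about 7,000 if it is missing.
7. Discard the rest of that peak by setting a UMI minimum in the dip between the peaks, and apply gene and mitochondrial filters suited to fins.

Work through the three samples separately, then run `adjustCounts` on each with the estimate you have settled on.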